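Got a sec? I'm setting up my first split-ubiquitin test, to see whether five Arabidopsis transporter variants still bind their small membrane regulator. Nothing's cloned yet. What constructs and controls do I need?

I'd use the mating-based system, with wild type and all five variants as Cub-PLV baits and the regulator as a NubG prey. Check topology before ordering primers, because both tags must face the cytosol. Fuse Cub-PLV to the transporter's C terminus, omitting the stop codon, and put NubG on the regulator's cytosolic end, trying both ends if unsure. If the transporter's C terminus faces outward, use an N-terminal bait vector or swap the roles.

Test every bait against wild-type Nub (NubWT or NubI), which should give growth if the bait is expressed and accessible, and against empty NubG and an unrelated membrane protein fused to NubG, which should not. Include a known interacting pair, and the regulator against an unrelated bait.

Transform baits into THY.AP4 and preys into THY.AP5, mate, and select diploids. Spot tenfold dilutions from an OD600 of 1 onto medium also lacking adenine and histidine, with a diploid-selection plate as the growth control, and score after three to five days at 30 °C. With a methionine-repressible bait vector, try 0, 50 and 500 µM methionine, since lowering bait expression cuts background and reveals weakened binding.

Get the wild-type pair working before making the variants, and blot any apparent nonbinder with anti-VP16, because an unstable variant looks just like one that has lost binding.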